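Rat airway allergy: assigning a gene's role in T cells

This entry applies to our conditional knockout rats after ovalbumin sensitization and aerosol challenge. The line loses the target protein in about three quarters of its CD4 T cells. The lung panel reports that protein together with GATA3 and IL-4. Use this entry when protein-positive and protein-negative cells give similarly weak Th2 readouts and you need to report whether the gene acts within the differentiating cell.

1. Compare the protein-positive cells with cells from separate, equally challenged control rats. Th2 cells supply one another with IL-4, so an undeleted minority can fail when its neighbors stop producing it. If that minority is impaired, its resemblance to deleted cells is inconclusive.
2. In that case, make mixed bone marrow chimeras, which provide the deciding comparison. Give irradiated, histocompatible hosts equal amounts of wild-type and mutant marrow, with all three origins distinguishable. The gene-sufficient fraction is 1 − (mutant share × deletion efficiency), so it rises from 25% to about 60%.
3. Allow at least eight weeks before sensitizing, because T cells must repopulate.
4. Confirm that wild-type donor cells respond strongly, ideally against chimeras given only wild-type marrow. If they do not, reduce the mutant share, since the signal may still be inadequate.
5. Exclude host cells and compare GATA3+ IL-4+ frequencies between donors with a paired test, because both share each rat's environment. A persisting mutant deficit is intrinsic. Normal responses from both suggest that the original failure was environmental.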